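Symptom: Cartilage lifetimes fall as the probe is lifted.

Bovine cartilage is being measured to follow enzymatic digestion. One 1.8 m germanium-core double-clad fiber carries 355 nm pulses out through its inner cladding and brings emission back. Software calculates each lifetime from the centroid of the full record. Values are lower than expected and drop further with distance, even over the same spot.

Likely cause: The record includes the fiber's own fluorescence. This arises mainly at the launch end and reaches the detector about 18 ns before the cartilage emission, which requires a round trip. Lifting the probe weakens the cartilage signal and increases the fiber's share. A share of one tenth pulls the centroid nearly 2 ns early. Changing filters will not help, because the spectra overlap.

Remedy: Overlay saline and cartilage traces, and find the later pulse that only cartilage produces. Start a time gate in the valley before it, retaining the entire rise and five to seven lifetimes of decay. Remove the constant baseline from the signal I, then compute τ = ΣtI(t)/ΣI(t) − t₀ within the gate. For each channel, t₀ is a known dye's gated centroid minus its lifetime.

Confirmation: Experience with this approach is limited, so verify that saline is flat within the gate, the burst does not saturate the detector, and height no longer matters. If the blank is still falling, subtract it or use more fiber. If it peaks where cartilage does, inspect the tip for fluorescent glue, which gating cannot remove.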